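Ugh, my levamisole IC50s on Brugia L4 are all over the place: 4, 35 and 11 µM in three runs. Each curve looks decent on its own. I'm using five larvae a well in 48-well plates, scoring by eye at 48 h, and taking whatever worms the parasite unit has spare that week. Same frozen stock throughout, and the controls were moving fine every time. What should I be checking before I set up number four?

Check the worms first. Three decent curves with different midpoints suggest something changing between runs, and "whatever is spare" could mean different ages, sources or even species. In order of likelihood, I'd look at these:

1. The larvae may have differed. Ask the unit for each batch's species, days since infection, whether it came from animals or culture, and time in medium before dosing. L4 change considerably across the stage, especially near a moult. Heartworm L4 grown in culture can move well yet be stunted and more drug-sensitive than those from animals. That may not hold for Brugia, but see whether your 4 µM batch was cultured. Book one species, source and age, and rest them overnight before every run.

2. You may be measuring recovery. Levamisole paralyses Brugia within minutes, but the worms can regain movement while still in the drug, so a 48 h reading mixes sensitivity with adaptation. Read at about 15 minutes and at 1, 4, 24 and 48 h. The early readings will probably give the steadier IC50.

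3. Scoring may be too coarse. With five larvae, one worm moves a well by 20%, and cooling slows them all. Use at least three wells per dose, keep plates warm, and score short videos blind. Also refit the old runs with the same top and bottom constraints, and see whether the confidence intervals overlap.

4. The drug or medium may have drifted. Steady stock decay doesn't fit 4, 35, then 11, but incomplete mixing after thawing could, and levamisole is less stable in alkaline medium. Make single-use aliquots, dilute on the day, and use medium equilibrated in CO2.

For run four, test one defined batch with old and fresh stock side by side, using eight threefold doses from 300 µM. If the stocks agree, repeat on a second matched batch. Agreement within two- to threefold is reasonable for this assay. If early readings agree but the 48 h values don't, recovery is your problem.

If you can only ever get spares, run levamisole on every plate and compare compounds within a batch, recording the larval age and source alongside each IC50.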